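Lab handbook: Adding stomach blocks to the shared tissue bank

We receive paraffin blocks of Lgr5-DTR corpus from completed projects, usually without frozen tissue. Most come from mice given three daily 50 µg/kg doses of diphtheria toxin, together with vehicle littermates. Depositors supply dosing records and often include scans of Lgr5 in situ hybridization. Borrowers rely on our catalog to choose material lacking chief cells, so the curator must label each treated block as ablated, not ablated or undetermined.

Assign labels from gastric intrinsic factor (GIF) immunofluorescence, even when Lgr5 scans are supplied. One day after this regimen, chief cells can be nearly absent with no decrease in Lgr5 mRNA. Surviving gland and isthmus cells apparently upregulate it as stromal Rspo3 rises, so either hybridization or qPCR could make a good block look like a failure.

1. Check that harvest occurred about 24 hours after the last dose. Markers reappear from around day three, and recovery can finish within a week, so normal-looking late samples are undetermined.
2. Stain fresh sections for GIF, GSII lectin and Ki67. Include vehicle blocks, because their basal GIF signal shows that the staining worked.
3. Count GIF+ cells per vertically sectioned gland in matched corpus regions, since cutting angle and location affect counts. Log GIF+GSII+ cells separately because they may be transitional or regenerating.
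4. Enter depletion for each mouse as 1 − (GIF+ cells per gland ÷ vehicle mean), so that borrowers can apply their own criteria.
5. Label near-complete basal loss as ablated, and an intact GIF+ compartment as not ablated. Establish the boundary on pilot blocks, beginning at 80–90%, because no validated cutoff exists.
6. Verify on a neighboring histological section that chief cells are missing, since lost staining alone does not prove death. Adjacent survivors should show increased Ki67. Where RNA is available, reduced Gif and elevated Rspo3 add support.
7. Note in the catalog that persistent Lgr5 is compatible with ablation, so that borrowers do not discard usable tissue.
8. Compare the supplied scans with your counts, because the evidence is modest and findings across labs are mixed. For other schedules, organs, injuries or Rspo3-deficient mice, request a time course against an independent cell marker before trusting Lgr5. It can fall after high-dose tamoxifen injury, for example.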